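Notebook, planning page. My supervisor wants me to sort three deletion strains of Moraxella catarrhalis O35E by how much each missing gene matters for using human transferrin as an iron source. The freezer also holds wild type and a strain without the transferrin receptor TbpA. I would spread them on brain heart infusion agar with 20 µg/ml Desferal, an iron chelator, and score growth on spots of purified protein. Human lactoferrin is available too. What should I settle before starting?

The usual approach is to add just enough chelator to clear the background, but that doesn't make growth depend on the receptor. On this agar at 20 µg/ml, O35E forms no lawn, yet its TbpA mutant grows on transferrin like wild type. My deletions could all look harmless. I need plates on which that mutant fails.

I'll pour 10, 20, 30, 40 and 50 µg/ml Desferal and spread wild type and the receptor mutant separately, using 100 µl of log-phase culture at OD600 0.05. I won't starve them of iron first, since that lowers wild-type growth. Each plate gets 5 µl of 50 mg/ml iron-loaded transferrin, purified by size-exclusion chromatography, beside a buffer spot. Incubation is overnight at 37°C with 5% CO2.

I'll accept concentrations where only wild type grows, and only on protein, which for O35E is 30–50 µg/ml. Mutant or background growth calls for more Desferal, and wild-type failure calls for less. If nothing separates them, I'll try less protein or another preparation before claiming receptor dependence.

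My three deletions then go on both ends of the accepted range. O35E lacking only the iron transporter CopB grows weakly at 30 but fails at 40–50, so high chelator alone can make a helper look essential. Weak growth where the receptor mutant fails will suggest an accessory role. I'll spot lactoferrin too, because a defect on both proteins suggests a shared function.

My benchmate asks over my shoulder, "Does anybody know how it grows without the receptor?"

Only in part. Growth at 20 requires CopB, although at 10 even cells lacking both transporters grow on transferrin. The protein might release some iron, or loosely bound iron might survive purification, and I can't say which. Both possibilities call for the same control, so I'll pour the series and let the receptor mutant set my range.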